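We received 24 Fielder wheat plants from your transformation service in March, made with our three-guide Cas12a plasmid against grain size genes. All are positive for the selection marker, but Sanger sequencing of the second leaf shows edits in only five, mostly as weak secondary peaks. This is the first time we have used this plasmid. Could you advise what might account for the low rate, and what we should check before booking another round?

The likeliest cause is low Cas12a activity from this plasmid. Weak secondary peaks suggest late, mosaic editing, and the marker does not show that the nuclease is intact or expressed.

Please check the Cas12a version first, since the standard enzymes work poorly at wheat culture temperatures. We would suggest an intron-containing LbCas12a with the D156R substitution under maize ubiquitin. The guide cassette is the next candidate. Although Cas12a processes its own arrays, a compact array can edit poorly even with a strong promoter and ribozymes at its ends. If you rebuild, give the guides their own strong Pol II promoter and flank each crRNA with hammerhead and HDV ribozymes. This can help in rice, but the benefit varies and needs checking in wheat. Individual guides may also be weak or mismatched, so confirm each spacer and its TTTV PAM in all three Fielder homoeologues.

Your assay could also be understating editing. If the primers amplify all three homoeologues, one edited allele gives only about a sixth of the signal.

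The quickest check is deep amplicon sequencing of your existing DNA, plus RT-PCR for Cas12a on several plants. One indel at around 50% of a homoeologue's reads is probably heritable. Editing confined to one target implicates the other guides, while low editing everywhere points to the nuclease or array. Absent transcript suggests silencing or a faulty cassette.

Keep seed from the five edited plants and screen about 30 progeny each, germinating some near 30°C, as those retaining Cas12a can acquire new edits. Before rebooking, compare the original and revised plasmids in protoplasts, using the same spacers, alongside a proven guide. If both remain weak, switch to Cas9.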